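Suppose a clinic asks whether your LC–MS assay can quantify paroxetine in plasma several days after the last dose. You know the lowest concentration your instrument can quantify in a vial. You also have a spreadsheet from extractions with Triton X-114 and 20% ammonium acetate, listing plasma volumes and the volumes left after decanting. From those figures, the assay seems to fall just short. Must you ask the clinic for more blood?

Before you answer, find out whether those were really extract volumes. At this salt level, an aqueous layer can lie below the surfactant as well as above it, and the lower one survives decanting. If it matches the extract in size, you have given away half your enrichment before adding any solvent. There is no dependable figure for its size, so you must measure it.

Prepare fresh tubes and examine them after spinning. Where you find three layers, pour away the first and gently draw off the third with a microsyringe resting at the tube bottom. Now measure the viscous phase, and add only the ethanol that this smaller volume needs.

Then return to the clinic's question. The vial concentration equals the plasma concentration, times fractional recovery, times plasma volume, divided by final diluted volume. Removing the salty liquid shrinks that denominator and may bring you within range. Confirm it with plasma spiked at the target level, checking recovery and matrix effects separately, before you request more blood from anyone.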